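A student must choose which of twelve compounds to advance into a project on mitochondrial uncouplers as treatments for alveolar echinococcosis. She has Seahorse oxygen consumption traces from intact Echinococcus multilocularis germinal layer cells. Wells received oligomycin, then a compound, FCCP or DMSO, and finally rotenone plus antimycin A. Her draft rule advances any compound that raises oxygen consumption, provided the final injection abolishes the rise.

**1. Could her rule discard good candidates?**

Yes, it could discard them all. In these intact cells, rotenone plus antimycin A can leave oxygen consumption unchanged even though uncouplers stimulate it. FCCP itself would then fail her rule. Consumption that survives the inhibitors cannot be assumed to be non-mitochondrial.

**2. How can she tell whether this affects her selection?**

She should test the inhibitors against vehicle and confirm that the same stocks work on mammalian cells. This matters because the insensitivity has been described by only one laboratory. If her parasite cells are unresponsive, she should abandon the abolition requirement and any subtraction of the final reading.

**3. Which compounds should advance?**

For each well, she should calculate (after − before) / before from the readings flanking the compound injection, checking that "before" clearly exceeds cell-free background. She should advance compounds that exceed DMSO across at least three independent experiments and also lower TMRE fluorescence per aggregate area, indicating depolarization. Each needs its own titration, since equal peaks can conceal different potencies.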